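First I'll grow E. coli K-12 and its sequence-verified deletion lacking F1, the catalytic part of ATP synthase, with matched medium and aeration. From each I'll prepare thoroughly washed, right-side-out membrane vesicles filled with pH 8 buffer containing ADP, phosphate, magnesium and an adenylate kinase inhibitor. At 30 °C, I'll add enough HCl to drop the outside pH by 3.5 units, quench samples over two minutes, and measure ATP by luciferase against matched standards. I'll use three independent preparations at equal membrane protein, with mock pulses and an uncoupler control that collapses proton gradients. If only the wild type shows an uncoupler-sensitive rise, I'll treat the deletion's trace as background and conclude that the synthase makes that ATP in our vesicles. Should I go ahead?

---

At 30 °C, each pH unit is worth about 60 mV, so a drop of 3.5 units supplies roughly 210 mV, or 20 kJ per mole of protons. With three to four protons crossing per ATP, that gives 60 to 80 kJ per mole, comfortably above the cost of synthesis when ADP and phosphate are plentiful and ATP is scarce. Acid outside right-side-out vesicles drives protons in the correct direction. Charge buildup and leakage will shorten the burst, but luciferase is sensitive enough to detect a small yield.

ATP could also come from adenylate kinase, residual cytoplasmic enzymes or contamination of the ADP. Washing and the inhibitor suppress the enzymatic sources, and none of the three depends on a proton gradient, so they would appear in the mock or uncoupled samples too. Acid might release ATP already bound to F1, which would be specific to the wild type, but quenching should release that same pool from the mock samples. Effects of acid or uncoupler on light output are covered by the matched standards.

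The deletion may differ in more than catalysis, because the membrane sector of the synthase can leak protons when F1 is absent. Its vesicles could therefore lose the gradient early and stay flat for two reasons. That would mislead only if another enzyme could use the gradient to make ATP in the wild type. E. coli has no other proton-driven ATP synthase, and washed vesicles given only these solutes have no fuel whose uptake could support substrate-level phosphorylation. The leak thus offers no rival source for the rise. Any difference in baseline between the strains would be visible against the wild type's own mock and uncoupled traces.

The experiment can go ahead as designed. An uncoupler-sensitive rise confined to the wild type across three preparations would show, with high confidence, that the synthase makes that ATP, and the deletion's trace can reasonably be treated as background.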